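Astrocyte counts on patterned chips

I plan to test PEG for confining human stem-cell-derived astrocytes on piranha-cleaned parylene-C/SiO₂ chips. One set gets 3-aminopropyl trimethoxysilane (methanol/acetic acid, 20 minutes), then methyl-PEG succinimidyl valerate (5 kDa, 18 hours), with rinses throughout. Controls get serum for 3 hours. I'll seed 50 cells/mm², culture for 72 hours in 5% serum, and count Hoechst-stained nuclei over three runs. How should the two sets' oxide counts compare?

Astrocytes attach to oxide mainly through adsorbed serum proteins such as vitronectin and fibronectin. Piranha exposes silanols, the silane adds amines, and the succinimidyl ester couples PEG to those amines. The resulting hydrated layer resists protein adsorption, leaving cells little to hold.

Could the cleaning or silane make the oxide repellent without PEG? Both sets are piranha-cleaned, so cleaning cannot explain a difference between them. Aminosilane gives a positively charged surface that encourages protein adsorption and cell attachment, which is why it is used on adhesive slides. Any left uncovered would raise the counts and work against the PEG effect.

The PEG-treated oxide should therefore carry far fewer nuclei per mm² than the serum-treated oxide across your three runs. Expect control oxide to support attached, spreading astrocytes, and PEG oxide to be mostly bare, with occasional cells at coating defects or parylene edges. The exact reduction depends on grafting density, but a well-grafted 5 kDa layer should remain repellent for 72 hours in 5% serum.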